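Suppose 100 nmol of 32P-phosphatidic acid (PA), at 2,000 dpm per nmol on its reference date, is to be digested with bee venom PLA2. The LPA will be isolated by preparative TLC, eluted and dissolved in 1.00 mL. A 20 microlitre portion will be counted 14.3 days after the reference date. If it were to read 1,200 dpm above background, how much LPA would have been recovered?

The calculation follows from what happens to the labelled phosphate.

First, each PA molecule has one phosphate, and PLA2 removes an acyl chain while leaving that phosphate in place. A mole of the resulting LPA therefore carries the same radioactivity as a mole of the starting PA measured on the same day.

Second, the label decays with a half-life of 14.3 days. After t days, the specific activity is S = S0 × 0.5^(t/14.3), where S0 is the reference value. Here S = 2,000 × 0.5 = 1,000 dpm per nmol.

Third, the portion counted is a known fraction of the solution. The reading is already in dpm with background removed, so the total activity is A = 1,200 × (1,000/20) = 60,000 dpm.

Fourth, activity is the amount multiplied by the specific activity. The amount of LPA is therefore n = A/S = 60,000/1,000 = 60 nmol.

Fifth, consider whether another product could break any of these links. Bee venom PLA2 digests of fluorescent, ether-linked PA can contain a lipid that migrates as monoglyceride. Such a product matters when PA disappearance stands in for LPA formation, or when a lone radioactive spot is taken to mean that a crude extract is pure, because a lipid without phosphate gives no 32P signal.

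Here the LPA is isolated and its own activity is counted. Any molecule that lost its phosphate contributes nothing to A, and its loss leaves the specific activity of the remaining LPA unchanged. Material left behind during extraction or on the silica is excluded in the same way. The ordinary calculation thus holds whether or not monoglyceride formed, and it needs no extra correction or pilot.

For the supposed reading, report 60 nmol of LPA recovered, a 60% yield, and label the solution 60 micromolar.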